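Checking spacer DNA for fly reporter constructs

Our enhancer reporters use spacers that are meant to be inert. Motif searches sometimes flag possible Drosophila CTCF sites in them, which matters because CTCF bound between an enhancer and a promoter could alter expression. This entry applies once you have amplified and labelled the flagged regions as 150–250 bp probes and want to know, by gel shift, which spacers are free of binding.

1. Express full-length GST-CTCF in E. coli, which yields enough active protein. This choice matters most. The isolated eleven-finger domain can leave genuine sites unshifted, so it could pass an unsuitable spacer.

2. Verify that the fusion is intact (calculated mass near 120 kDa). If it breaks down, lower the induction temperature first, because truncating it brings back the risk of missed sites.

3. Incubate probe with 0.2 µg of protein for 15 minutes at room temperature. Use binding buffer with 1 mM zinc chloride to support the fingers and 200 ng/µl poly(dI-dC) to absorb nonspecific binding.

4. Run a 3.5% native polyacrylamide gel in TAE at 4°C and 12 V/cm for three hours, since the complexes are large.

5. Include a known site to prove activity, and GST alone and an unrelated probe to expose artefacts.

6. Pass a spacer only if it remains free across a full-length titration that shifts the known site. Retest any spacer passed with the fingers alone, because that result is inconclusive.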